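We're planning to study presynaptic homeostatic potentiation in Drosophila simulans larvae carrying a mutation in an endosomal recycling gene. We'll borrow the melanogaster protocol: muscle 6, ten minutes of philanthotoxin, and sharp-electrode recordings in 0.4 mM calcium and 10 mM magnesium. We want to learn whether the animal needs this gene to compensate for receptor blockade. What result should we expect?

You are applying one inherited recipe to animals that may have different tolerances. Whichever is furthest from its preferred conditions will tend to look least able. In cell reprogramming, the medium used for fibroblasts makes glial progenitors seem a poor source of dopamine neurons, although they yield many more in a different, simpler one.

Your saline could do that to the mutant. Normal melanogaster synapses compensate over a broad calcium range, whereas some with endosomal defects fail completely at 0.3–0.5 mM and succeed at the physiological 1.5 mM. So flat quantal content wouldn't surprise me, but it could exaggerate the animal's need for the gene. I can't promise recovery in simulans: the evidence comes from one pathway, and the mechanism is unknown.

To find out, add treated and untreated groups of both genotypes at 1.5 mM, still with 10 mM magnesium. Use two-electrode voltage clamp, because large potentials sum nonlinearly. In another set, give toxin at 0.4 mM, change to 1.5 mM and record at once. If the mutant induces normally and only needs more calcium to express the response, halved miniatures should then come with doubled quantal content.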